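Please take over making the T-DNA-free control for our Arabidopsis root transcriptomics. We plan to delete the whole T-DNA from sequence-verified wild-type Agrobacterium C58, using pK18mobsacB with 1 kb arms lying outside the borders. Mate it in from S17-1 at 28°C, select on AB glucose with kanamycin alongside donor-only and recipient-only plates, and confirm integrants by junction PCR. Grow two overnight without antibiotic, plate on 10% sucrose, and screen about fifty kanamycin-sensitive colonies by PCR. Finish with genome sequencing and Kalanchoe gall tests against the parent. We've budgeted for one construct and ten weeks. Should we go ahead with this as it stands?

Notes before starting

I have one construct to work with, so I need a single deletion to remove everything transferable. An octopine strain with separate left and right T-DNAs would need more thought, but C58 carries a nopaline Ti plasmid with one continuous T-region. Arms outside its borders remove the borders too, while leaving the vir genes intact. Losing roughly 25 kb is reasonable with 1 kb arms, although the two resolution outcomes may not be equally common. Even if only one excision in ten gives the deletion, fifty colonies should contain several.

Does the selection hold without a resistance marker in the recipient? Wild-type C58 gives me no rifampicin selection, but S17-1 needs proline and thiamine, so unsupplemented AB glucose should stop the donor. The vector cannot replicate in Agrobacterium, and the single-parent plates and junction PCR will expose background growth. At the second step, C58 can use sucrose as food, but that does not generally prevent sacB from killing it. Escapers with broken sacB keep their kanamycin resistance and drop out before my PCR screen.

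Allelic exchange is usually pictured on a chromosome, whereas my target sits on a dispensable plasmid. Losing the whole Ti plasmid would also give a sucrose-resistant, kanamycin-sensitive strain that makes no galls. That would be a poor transcriptomics control, because the roots would no longer meet the secretion apparatus or its effectors. Still, this plasmid is very stable at 28°C, and a cured strain could not yield a deletion-spanning PCR product. Sequencing will show both plasmid retention and any lingering wild-type copies, as well as stray mutations elsewhere.

That leaves the calendar. I allow two weeks for cloning, two or three for mating and resolution, and about four for Kalanchoe galls while the sequencing runs. It fits, with a little slack.

I think this is very likely to deliver the right strain within ten weeks. I am going ahead as written, starting with the arm primers.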